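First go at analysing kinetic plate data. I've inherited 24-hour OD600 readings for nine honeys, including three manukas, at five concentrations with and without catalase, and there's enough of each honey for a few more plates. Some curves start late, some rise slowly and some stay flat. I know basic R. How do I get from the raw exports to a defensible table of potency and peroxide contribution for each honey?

I'd reduce each curve to its area, estimate an IC50 with and without catalase, and report their ratio. Area captures late starts, slow growth and flat curves without fitting a growth model.

1. Reshape the exports with tidyr to one row per plate, well and time, and join a plate map. Confirm the concentration units and which plates were independent runs.
2. Plot every well in plate layout with ggplot2. Flag bubbles, contamination and edge effects, and record exclusions. Flat curves are valid if the controls grew, and late starts are typical of dilute manuka.
3. Subtract matching honey blanks, or each well's earliest stable readings, since honey colour adds absorbance.
4. Calculate the trapezoidal area over 24 hours (gcplyr does this) and divide by the same plate's honey-free control with matching catalase treatment.
5. Fit log-logistic curves with drc, fixing the limits at 0 and 1 because five concentrations can't support four parameters well. If the data don't cross 50%, report the IC50 as above or below the tested range.
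6. Divide the IC50 with catalase by the IC50 without. A ratio near 1 means no detectable peroxide contribution. In the manukas, a higher ratio may overstate peroxide, because catalase can also weaken inhibition by their methylglyoxal (MGO). Average log ratios across independent runs for confidence intervals, since replicate wells only show within-run variation.

Give each honey a row with both IC50s, the ratio, intervals, number of runs and MIC, defined as the lowest concentration staying flat for 24 hours. If a percentage is required, use 100 × (1 − 1/ratio), labelled as potency lost with catalase, because the mechanisms aren't strictly additive. Repeat the analysis at 18 hours to check that the ranking holds.

Do all this before using the spare honey, then spend it on unbracketed IC50s and independent repeats, ideally reaching three runs. Include a sugar-matched control and a peroxide control with and without catalase if those are missing. Rerun one well-behaved honey too, since storage may have reduced peroxide activity and old and new results might not pool.

There's no established correction for the MGO effect, so run artificial honey with MGO matched to your manukas (200, 600 and 1,500 mg/kg if unknown), diluted identically, with and without the original catalase dose. Credit a manuka with peroxide activity only if catalase shortens its growth delay more than this control's, beyond replicate error.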